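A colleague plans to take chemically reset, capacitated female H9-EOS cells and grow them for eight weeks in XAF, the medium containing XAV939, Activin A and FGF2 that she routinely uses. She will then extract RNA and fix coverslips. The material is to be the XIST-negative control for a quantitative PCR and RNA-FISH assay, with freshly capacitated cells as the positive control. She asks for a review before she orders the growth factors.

Long expansion in XAF is a problem when reset and capacitated female cells must keep their inactive X. H9-EOS cultures lose its marks faster in XAF than in E8, and their bulk XIST disappears by about seven weeks. A dosage experiment would therefore call for E8 and an early harvest.

Her cells, however, are meant to lack XIST, so that loss gives her just what she needs. Changing to E8 would work against her, because XIST at seven weeks would still be close to its three-week level. She can proceed as follows.

1. At the end of capacitation, she should collect RNA, fix coverslips and freeze some cells. Roughly nine in ten cells should have the inactive X marks at this point, so these samples provide a positive control from the same batch.
2. She should expand the remainder in XAF with her normal feeding and passaging routine.
3. Every few passages, she should measure XIST by quantitative PCR against the starting RNA. Stopping at three weeks would be too soon, since only about a quarter of cells will have lost their marks by then.
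4. At eight weeks, she should confirm that XIST has disappeared while the reference genes amplify normally, which shows that the missing signal is not due to poor RNA.
5. She should examine the final coverslips beside the starting ones by XIST RNA-FISH and H3K27me3 immunostaining, looking for loss of both the cloud and the domain. XACT cannot substitute for this check, as it can be present on an X that still has both.
6. She should store the verified RNA in aliquots labeled with the medium and the time in culture.

The plan is sound, and she should order the factors and run the full eight weeks in XAF.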